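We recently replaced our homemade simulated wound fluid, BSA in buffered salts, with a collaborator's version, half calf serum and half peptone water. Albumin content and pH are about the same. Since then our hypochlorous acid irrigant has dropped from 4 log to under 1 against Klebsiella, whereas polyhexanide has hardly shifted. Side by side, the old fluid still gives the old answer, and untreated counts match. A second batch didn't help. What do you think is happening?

The new fluid is almost certainly consuming your hypochlorous acid. Matching albumin doesn't match chlorine demand, because peptone adds peptides and amino acids, which probably react more readily than folded albumin, and serum adds other proteins and antioxidants. Sulfur groups destroy HOCl almost instantly, while amino groups convert it to much slower acting chloramines. Polyhexanide doesn't depend on oxidation, so it is largely spared.

I'd suspect the peptone first, with the rest of the serum contributing. You can separate them in one experiment:

1. Prepare the old fluid, the new fluid, the old fluid plus peptone at the matching final concentration (usually about 5 g/L for standard peptone water), and 50% serum in saline. Check the collaborator's recipe, because if they use 0.1% peptone diluent, serum becomes the likelier culprit.
2. Add irrigant at your usual ratio, including a buffer control, and measure free and total chlorine by DPD at one minute and at the end of the contact time. Dilute into range with water that has no chlorine demand, since excess chlorine bleaches DPD. Read promptly, as organic chloramines bleed into the free reading.
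3. Run Klebsiella kills in the same mixtures, using a validated neutralizer containing thiosulfate. Keep the inoculum's medium constant, since broth adds peptides too. Loss of kill should track loss of free chlorine, even if total chlorine stays substantial.

If the chlorine readings are ambiguous, test twofold dilutions of the new fluid against a fixed dose of irrigant. Expect kill to return fairly abruptly once the dose exceeds the demand.

I'd keep the new fluid and report both as lighter and heavier soil conditions. Exudate also contains peptides and can inactivate dilute HOCl, so your old 4 log may well be optimistic. To approximate acute exudate, mix one volume of cells in 20 g/L peptone broth with one of 3 g/L BSA, then add eight of irrigant (finally 2 g/L peptone and 0.3 g/L albumin). The match is uncertain for your product and organism, so check against equally diluted, pooled, sterile-filtered exudate if you can. If peptone accounts for most of the effect, include serum in saline too for comparison.

To reflect real irrigation, compare 1:1 and 9:1 ratios of irrigant to fluid and try a second fresh application. More volume or replenishment should help much more than longer contact once the free chlorine is spent.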